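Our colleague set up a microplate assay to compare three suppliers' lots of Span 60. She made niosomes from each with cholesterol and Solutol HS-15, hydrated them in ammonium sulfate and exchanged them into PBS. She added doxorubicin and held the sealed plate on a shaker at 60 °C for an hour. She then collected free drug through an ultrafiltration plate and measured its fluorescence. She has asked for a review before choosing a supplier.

The plate should be repeated at room temperature with pH 9 Tris outside the vesicles. Her incubation is appropriate for rigid liposomes, which need heat to admit drug. These niosomes are already permeable to it, and heating seems to run down their gradient. Her ranking could therefore reflect heat tolerance more than useful loading. PBS imposes a second penalty, giving around half the entrapment available in alkaline Tris, probably because less doxorubicin is in its neutral, membrane-crossing form.

For the repeat, she should combine each Span 60 lot with cholesterol and Solutol in a 55:35:10 molar ratio, hydrate in 120 mM ammonium sulfate, and finish sonication and extrusion before any drug is present. The exchange into 0.1 M Tris, pH 9.0, should come just before plating.

Each well should receive 180 µL of vesicles and 20 µL of 1 mg/mL doxorubicin in saline, initially with about ten times as much membrane as drug by mass. The plate can rest under foil on the bench without shaking. Separate wells should be filtered promptly at 15, 30 and 60 minutes to catch the maximum.

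She should dilute filtrate and unfiltered suspension equally in 1:1 isopropanol and Tris, far enough for fluorescence to be linear, and use standards in the same mixture. The percentage entrapped is then 100 × (1 − filtrate concentration/total concentration).

Every lot needs control wells with Tris on both sides of the membrane, because a sizeable share of uptake occurs without any gradient. Wells lacking vesicles will expose drug that precipitates or sticks to the filter, either of which would pass for entrapment. Comparing starting and final totals will flag degradation.

Support for this procedure is narrow, so she should confirm the improvement with a matched heated plate. Any vesicles kept for later work will still need their free drug removed.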